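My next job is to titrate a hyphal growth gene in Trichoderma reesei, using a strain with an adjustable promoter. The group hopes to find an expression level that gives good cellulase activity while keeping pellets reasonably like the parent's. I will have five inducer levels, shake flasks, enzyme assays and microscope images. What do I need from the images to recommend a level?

These data begin as outlines drawn around pellets. The software measures each outline's size, its elongation and how fully it fills its convex boundary, then folds those into morphology number. Size cancels, less elongation raises the score, and lower solidity reduces it. A pellet that grows larger, rounder and more ragged could therefore score just as before.

That is what happens in an inducible Aspergillus niger mutant in flasks, where the score misses partial recovery. I don't know that Trichoderma behaves this way, but looking costs little.

I need the parent at all five levels, and separate plots of diameter, area, aspect ratio and solidity. If the last two sink together, I'll mask the filenames and look at about 20 properly outlined pellets per strain and level. I'll also try shaving off the fringe digitally, with one setting that leaves cores alone. If the fringe looks more parental and the solidity loss vanishes, I'll set solidity aside. A worse fringe or a lasting loss counts against that level.

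I'll shortlist on nearness to the parent in diameter, aspect ratio and pelleted share, then recommend the shortlisted level with the best cellulase activity.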